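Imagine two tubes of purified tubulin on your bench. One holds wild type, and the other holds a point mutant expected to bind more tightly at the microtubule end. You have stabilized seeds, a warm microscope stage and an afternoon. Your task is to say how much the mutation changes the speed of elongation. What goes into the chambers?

Each rate in this assay comes from following one extension as it lengthens off a seed. That is possible only within a window of concentrations. With too little tubulin nothing extends, and with too much, microtubules nucleate everywhere. A mutation that favors assembly can move that window, so loading both proteins identically may give you no mutant data from entirely active material.

Your first chambers should therefore hold serial dilutions of pure mutant, starting in the wild-type window and going far beneath it, plus a wild-type control. If the windows overlap, the familiar side-by-side comparison stands. If they don't, fit a line to rate versus concentration for each protein and compare slopes.

You might find no window at all. Then try a fifty-fifty mix with wild type, a remedy that works for yeast α-V410A and is uncertain beyond it. Match its total concentration to pure wild type, and accept it only if it grows while its wild-type share alone does not.

Measure the mutant pure if any window allows it, and if you must mix, present the numbers as the mixture's.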